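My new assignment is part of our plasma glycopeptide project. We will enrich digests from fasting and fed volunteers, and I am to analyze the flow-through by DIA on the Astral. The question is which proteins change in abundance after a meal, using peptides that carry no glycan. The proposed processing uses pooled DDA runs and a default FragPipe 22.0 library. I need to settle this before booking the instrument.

Plasma, enrichment and FragPipe 22.0 together make me pause, because the default glyco-N-DIA library omits almost half of the glycopeptides identified by DDA. That matters to anyone cataloging glycoforms, who should run narrow-window DIA straight through Byonic. My measurements, however, rest on peptides without glycans. Even a library with no glycoforms at all would serve them. I will build the standard library from pooled flow-through, quantify the DIA runs against it, and compare fasting with fed samples as proposed.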